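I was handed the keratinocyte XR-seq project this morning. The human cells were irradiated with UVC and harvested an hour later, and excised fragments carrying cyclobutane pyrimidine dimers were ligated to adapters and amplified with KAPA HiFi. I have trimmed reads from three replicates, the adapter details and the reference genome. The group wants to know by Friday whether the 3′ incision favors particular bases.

My first instinct is to stack the aligned 3′ ends and draw a logo. But is each end really a cut? KAPA HiFi can amplify a fragment that never received its 3′ adapter if the primer anneals to insert bases resembling the adapter's start. Trimming removes those bases, leaving a perfect alignment that stops about three or more nucleotides early. My logo would show them downstream as nuclease preference.

So I need the three reference bases beyond every read, respecting strand. For each length, I'll divide the fraction matching the adapter's first three bases by the product of their background frequencies. Enrichment concentrated around 20–24 nucleotides would point to mispriming.

If I find it, I'll discard matching reads at every length. A size cutoff won't do, since genuine lengths overlap, and I can't extend reads whose true ends are unknown. Background sites get the same exclusion, or I'll manufacture a depletion.

Finally, I'll allow alignment mismatches so that lone cytosine-to-thymine changes can mark the dimers. Any excess 1–3 nucleotides from short reads' 3′ ends should shrink. Then I can draw the logo.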